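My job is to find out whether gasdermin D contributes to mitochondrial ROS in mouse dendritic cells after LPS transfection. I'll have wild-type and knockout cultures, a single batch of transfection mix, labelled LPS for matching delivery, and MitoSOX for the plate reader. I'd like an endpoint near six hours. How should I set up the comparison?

Uneven transfection is what everyone will ask about, but the labelled LPS lets me match that.

What bothers me is that responding strongly may remove a cell from the readout. Wherever that happens, the measurement describes whichever cells responded least. Mouse blood stem cells lower their surface CD201 within hours of inflammation, so sorting on that marker throws away the responders.

Cytosolic LPS should make my wild-type cells burst while sparing the knockouts. I suspect that wild-type wells will read too low, and I could wrongly clear gasdermin D. Changing markers won't help if the cell itself has come apart.

Glycine is useful here because it holds off rupture and leaves the pores I'm studying active. I'll prepare both genotypes, stimulated and unstimulated, with and without 5 mM glycine, starting an hour before transfection and including it in every later solution. This approach rests on infected macrophages, so I must establish protection in my cells. Before staining, I'll assay supernatants for lactate dehydrogenase, looking for wild-type release to drop to about the knockout level, and move the endpoint earlier if it doesn't. Then I'll test whether glycine uncovers higher wild-type ROS.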